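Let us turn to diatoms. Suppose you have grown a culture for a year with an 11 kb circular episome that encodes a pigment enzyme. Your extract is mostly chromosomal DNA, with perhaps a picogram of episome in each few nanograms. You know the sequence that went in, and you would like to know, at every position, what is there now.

Most people would set two primers back to back and amplify outward. That gives a fine band, but about 50 of its bases come from the oligos, and mutations there disappear.

Instead, make the primers face each other in unique sequence, their 5′ ends about 130 bp apart and their sites separate. You will object that the tiny product must win. With PrimeSTAR GXL, you get the tiny product and a long one too, at only a small cost in efficiency. Follow the strand: it leaves the forward primer, passes the reverse site, travels around, passes the forward site and finishes at the reverse primer. That is the circle plus 130 bp, with both sites copied internally.

Purify the long band from a 0.7% gel, sequence it and merge the duplicated ends. Trim the terminal primers, and call each site using reads that run past that primer's 5′ end.

Mismatch recovery is inferred from this geometry, so verify mixed calls separately. Beyond roughly 8-11 kb, or with another enzyme, try it alongside an outward-facing control first.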